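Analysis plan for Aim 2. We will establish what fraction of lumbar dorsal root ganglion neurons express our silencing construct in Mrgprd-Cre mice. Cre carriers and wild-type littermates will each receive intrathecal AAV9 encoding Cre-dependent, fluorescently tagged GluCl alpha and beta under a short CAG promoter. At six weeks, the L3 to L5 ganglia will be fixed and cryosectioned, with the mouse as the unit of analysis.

The primary readout will be amplified in situ hybridisation for tag mRNA, since protein levels may be too low for dependable antibody scoring. That concern rests on qualitative observation, which we will check by immunostaining adjacent sections.

Matched sections will receive a negative-control probe under identical processing and imaging. Their mean neuronal intensity plus two standard deviations will define positivity. We will report positives as a fraction of at least 300 marker-identified neurons per animal, and score injected wild types likewise to quantify leak. Positivity will indicate transcript from either subunit, without establishing functional channels.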